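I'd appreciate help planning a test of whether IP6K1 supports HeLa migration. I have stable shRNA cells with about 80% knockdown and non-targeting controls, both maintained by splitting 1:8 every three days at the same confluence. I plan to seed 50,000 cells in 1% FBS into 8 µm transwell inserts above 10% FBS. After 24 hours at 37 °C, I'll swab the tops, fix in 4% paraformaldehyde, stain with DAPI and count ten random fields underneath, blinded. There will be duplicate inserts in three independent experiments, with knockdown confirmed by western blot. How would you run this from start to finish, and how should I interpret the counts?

Nuclei beneath the membrane reflect both crossing and any division during the assay, so slower growth could imitate poorer migration. The culture history largely answers this. Both lines reach the same confluence after a 1:8 split every three days, implying doubling times near 24 hours. Halving the count through growth alone would require the knockdown cells to stop dividing while controls doubled. Even a 10% lower growth rate would leave cultures roughly 20% sparser at each passage, yet change the assay count by only about 7%. A survival or attachment defect peculiar to low serum is also possible but less likely, and a parallel well in 1% FBS would reveal it.

For each experiment, both lines should be harvested at matched passage and subconfluent density, with some cells saved for the western blot. After washing away full serum, 50,000 viable single cells go into each insert, in about 200 µL of 1% FBS medium for a 24-well format, above about 600 µL of 10% FBS medium with no trapped bubbles. After 24 hours, the tops are swabbed thoroughly, and the membranes are fixed for about 15 minutes, washed and stained with DAPI. Ten random fields are counted blind, focusing on the underside and avoiding the rim. The first run should confirm that control nuclei are plentiful but still separable.

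Fields are averaged per insert and inserts per experiment, giving three paired comparisons. A consistent, substantial fall, such as 30% or more, would indicate that IP6K1 supports HeLa migration towards serum, with proliferation an unlikely explanation. A second hairpin or an shRNA-resistant rescue would secure the attribution to IP6K1. Similar counts would mean that no requirement was detected at 80% knockdown, since the remaining enzyme might suffice.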